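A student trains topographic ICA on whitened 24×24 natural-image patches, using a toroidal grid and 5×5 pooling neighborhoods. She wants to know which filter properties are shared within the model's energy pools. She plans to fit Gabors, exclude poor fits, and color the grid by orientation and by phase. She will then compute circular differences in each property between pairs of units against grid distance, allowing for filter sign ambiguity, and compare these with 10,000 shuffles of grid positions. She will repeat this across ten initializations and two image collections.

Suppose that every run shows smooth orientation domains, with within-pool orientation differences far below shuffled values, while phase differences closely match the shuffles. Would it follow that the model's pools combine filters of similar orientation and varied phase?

Each learned filter is reduced to a few Gabor parameters before any comparison is made, so I would look at whether that reduction could invent orientation order or erase phase order.

Whitening alters the frequency content of the filters, and natural images and square patches can favor particular orientations. These effects shape the whole population, though, and shuffling grid positions preserves that population, so they cannot explain why neighbors are more alike than random pairs. Excluding poor fits removes units for which orientation and phase are ill defined. The result naturally describes the Gabor-like units, and exclusion alone is very unlikely to create smooth domains in every run.

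Phase is the more fragile quantity. A filter and its negative contribute identical energy, so arbitrary sign flips could make matching phases look opposed, but she already allows for that. Fitted phase also trades off against envelope position, adding noise that could conceal a weak relationship. For well-fitted, localized filters, however, even and odd symmetry remain distinguishable, so strong phase clustering should survive. A close match to the shuffles would also be uninformative if nearly all filters had one phase, but her phase-colored maps would make that obvious.

The last step turns pairs of units into a function of grid distance. Because the pools are fixed 5×5 neighborhoods on a torus, grid separation determines shared membership without edge effects. Overlapping pools make the pairs dependent, but shuffling whole units retains that pairing structure. It is true that the training objective encourages neighbors to have correlated energies, yet it does not specify which filter properties they must share, so the finding is not circular. Varied phase would not establish exact quadrature pairs or phase-invariant responses, but she is claiming neither.

She should go ahead as planned. With agreement across ten initializations and two image collections, the risk of an analysis artifact is low, and I am confident she could conclude that the pools combine filters of similar orientation and varied phase.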